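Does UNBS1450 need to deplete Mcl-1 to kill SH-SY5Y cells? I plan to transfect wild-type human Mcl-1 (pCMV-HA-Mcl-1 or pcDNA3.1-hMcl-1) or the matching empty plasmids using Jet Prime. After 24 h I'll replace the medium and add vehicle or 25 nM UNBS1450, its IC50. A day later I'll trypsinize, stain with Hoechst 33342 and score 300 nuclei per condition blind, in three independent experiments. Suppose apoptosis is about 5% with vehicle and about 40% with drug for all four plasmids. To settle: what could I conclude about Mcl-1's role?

Mcl-1 is rapidly degraded by the proteasome, with a half-life of roughly an hour, so its level falls quickly if synthesis slows or degradation speeds up. A CMV promoter supplies more mRNA, but the wild-type protein still needs continuous translation and keeps its degradation signals. UNBS1450 is a cardenolide, and sodium pump inhibitors of this kind can lower Mcl-1 after transcription, where a different promoter offers no escape.

Would the plasmids keep Mcl-1 high through 24 hours of drug? A higher starting level might buy a few hours, but the treatment spans many half-lives, so the added protein could well disappear along with the endogenous pool. Both constructs share this weakness, so their agreement offers no reassurance. Scoring every nucleus also dilutes any rescue. If roughly 20% of cells were transfected, even complete protection would only lower apoptosis from 40% to about 33%.

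The result would therefore show that transfecting these plasmids gave no detectable protection, while leaving Mcl-1's role open. About 40% apoptosis could arise either because depletion is unnecessary or because it is essential and the drug depleted the extra protein too.

To separate these, I would blot for HA and total Mcl-1 at drug addition and at about 6, 12 and 24 hours, including a caspase inhibitor condition because dying cells cleave Mcl-1. I would add a degradation-resistant Mcl-1, such as a lysine-to-arginine mutant, and confirm that it persists. I would also cotransfect GFP and score only green cells, pooling floating and attached ones.

If maintained Mcl-1 protects, that supports a requirement for its loss. Only if cells that retain Mcl-1 die just as often could I conclude that depletion is dispensable.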